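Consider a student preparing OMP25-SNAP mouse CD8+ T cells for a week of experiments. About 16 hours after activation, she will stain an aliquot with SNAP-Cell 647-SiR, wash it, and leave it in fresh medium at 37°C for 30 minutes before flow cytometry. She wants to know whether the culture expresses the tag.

A hasty reading of rested cells can mistake rapid turnover for a failure to make protein. That happens when new protein is labeled with Oregon Green in once-divided T cells, some of which lose the signal through autophagy over two warm hours. Synthesis is therefore read directly after washing.

This student only needs to confirm expression. With 647-SiR at 16 hours, nearly all tagged cells still read positive after a half-hour washout. She should keep her usual procedure and score the culture against identically stained tag-negative cells.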